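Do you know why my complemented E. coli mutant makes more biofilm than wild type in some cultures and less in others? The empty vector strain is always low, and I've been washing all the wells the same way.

My best bet is that plasmid copy number or expression varies between cultures, so some overshoot wild type while others lose the plasmid or the insert's activity. The consistently low empty vector strain suggests the complementation is real, and washing is an unlikely cause if your replicate wells agree.

1. Plasmid loss is especially likely with ampicillin, which is quickly destroyed in dense cultures. Start from fresh colonies, wash the inoculum and use fresh antibiotic. Carbenicillin at 100 µg/mL helps, but a different marker is better for long incubations.
2. Expression may be too high or uneven. Arabinose and lac promoters can give mixed on and off populations at intermediate induction, and a costly insert selects for inactivating mutations. Move to a low-copy vector, such as a pSC101 derivative, with the native promoter.
3. The starting cultures may differ. Overnight age, temperature and switching of type 1 fimbriae all affect attachment. Grow the starters identically and dilute them all to an OD600 of 0.05.
4. Plate effects can move either strain, including your wild-type reference. Fill the outer wells with water, vary the strain positions, and check whether it is actually the wild type that changes between days.

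To separate these, test six independent complemented colonies on one plate, with four to six wells each, alongside wild type and mutant both carrying empty vector. Read OD600 before washing so you can spot growth differences. From unstained duplicate wells, plate cells with and without antibiotic, then repeat the assay from the same clones on another day.

If the low cultures have many antibiotic-sensitive cells, it is plasmid loss. If particular clones stay high or low, sequence their plasmids and retransform them into fresh mutant to see whether the behavior follows the plasmid. If all the clones shift together between days, look at the medium, induction and incubation.

Should it remain erratic, a single chromosomal copy at the Tn7 attachment site removes both copy number variation and the need for selection.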